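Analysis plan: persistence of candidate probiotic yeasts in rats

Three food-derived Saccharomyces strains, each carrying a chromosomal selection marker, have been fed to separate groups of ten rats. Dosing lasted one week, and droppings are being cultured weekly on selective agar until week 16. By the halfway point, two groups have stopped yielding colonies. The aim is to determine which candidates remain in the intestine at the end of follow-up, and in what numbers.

The conventional analysis would declare a yeast lost after several negative fecal cultures, but this confuses shedding with residence and can underestimate persistence. Gut bacteria can go undetected in feces for two or three months while remaining inside, sometimes at 10 to 100 times the fecal limit. That evidence is narrow, comes from mice and has no established explanation. We will therefore measure directly whether these yeasts do the same.

1. All rats will stay in the study until week 16, however long their cultures have been negative. This matters most, since negative animals are the ones that could be misclassified.
2. We will obtain fresh feces immediately before necropsy, then collect contents from the proximal small intestine, ileum, cecum and colon. Separate tubes and clean tools will prevent carryover. Samples will not be pooled, because pooling would hide regional differences.
3. Each sample will be weighed, homogenized in a recorded volume, serially diluted and plated on the agar used for droppings.
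4. We will calculate CFU/g as colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). Setting colonies to one gives the detection limit. For 0.05 g in a 1 mL suspension, plating 0.1 mL undiluted gives a limit of 200 CFU/g. Scantier samples have higher limits.
5. For each segment, we will report loads and the fraction of positive rats, comparing strains by Kruskal–Wallis and Dunn's tests. Nonsignificance will not be taken as equivalence.
6. Each rat's segment counts will be paired with its last fecal count. Where they disagree, we will confirm colony identity by PCR. Verified internal growth with negative feces will be recorded as carriage without detectable shedding. The markers are chromosomal, so no plasmid loss check is needed.

Shedding duration, intestinal load and regional distribution will be reported separately. If all four segments are negative, the yeast will be described as undetected at those sites and limits. For any fecal-negative rat lacking segment samples, final carriage will remain undetermined.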